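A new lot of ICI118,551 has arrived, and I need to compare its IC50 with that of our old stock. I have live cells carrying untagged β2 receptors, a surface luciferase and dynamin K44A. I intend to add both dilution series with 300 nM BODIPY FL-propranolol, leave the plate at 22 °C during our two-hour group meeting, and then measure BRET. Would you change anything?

Move the two-hour incubation onto ice, then add substrate and read before the plate warms. At 22 °C, expect dilute ICI118,551 to lift BRET above tracer alone before displacement sets in, leaving both IC50 values unreliable. K44A blocks endocytosis, but receptors can still reach the surface and add signal. Whether that causes the hump is unproven, but chilling removes it. Check that each lot gives a steady decline, keeping every point and leaving the upper plateau free, and only then compare one-site fits.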